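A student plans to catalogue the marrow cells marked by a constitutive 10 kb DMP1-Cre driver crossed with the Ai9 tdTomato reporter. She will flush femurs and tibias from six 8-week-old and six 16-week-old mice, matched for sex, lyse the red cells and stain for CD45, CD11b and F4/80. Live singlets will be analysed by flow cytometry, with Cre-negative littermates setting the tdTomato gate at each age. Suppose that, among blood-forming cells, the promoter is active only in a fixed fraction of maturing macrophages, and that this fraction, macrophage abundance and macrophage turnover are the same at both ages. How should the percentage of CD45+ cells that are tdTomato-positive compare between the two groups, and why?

The labelled percentage depends on how many macrophages are present and what share have recombined. For illustration, if macrophages make up roughly 2% of leukocytes and a quarter activate Cre while maturing, about 0.5% will be labelled. Labelled cells enter and leave alongside unlabelled ones, so a permanent mark does not imply accumulation. Even slow turnover would leave the share at a quarter, because every cohort is labelled in the same proportion. Recombination and tdTomato accumulation take roughly a few days, against macrophage lifetimes of weeks or longer, and that lag applies at both ages.

An inherited label could instead record activity in an ancestor. Recombination in even 1% of stem cells would rival the illustrative signal and spread across lineages. However, the supposition confines promoter activity to maturing macrophages, which do not replenish other lineages, so this cannot drive the comparison. Occasional germline recombination would be obvious as an almost entirely red animal.

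Flushing also fragments resident macrophages, leaving fluorescent remnants on other leukocytes while losing intact cells. This could shift the absolute percentage severalfold, and Cre-negative littermates would not reveal it. To create an age difference, though, fragmentation or attachment would have to differ substantially between groups. With equal macrophage abundance and identical handling of young adult marrow, the distortion should be similar.

The percentage of CD45+ cells that are tdTomato-positive should therefore be about the same at 8 and 16 weeks. A constant fraction of an equally abundant, continually replaced population is marked, and no labelled stem cell pool builds up over the extra eight weeks. For the catalogue itself, positive events should be imaged before being assigned a cell identity.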